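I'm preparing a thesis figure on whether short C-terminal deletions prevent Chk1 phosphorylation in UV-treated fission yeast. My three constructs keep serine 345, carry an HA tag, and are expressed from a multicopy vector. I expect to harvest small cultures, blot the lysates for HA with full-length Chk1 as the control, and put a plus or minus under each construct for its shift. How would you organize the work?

Your small cultures can earn a plus, because a clear UV-induced shift is sufficient. They cannot earn a minus. The multicopy point mutant D469G is phosphorylated after UV without any visible shift in lysate, even when normal Chk1 shifts on that blot, and your deletions could do likewise.

Schedule a larger second round for constructs that do not move. Include full-length Chk1 and S345A, each unexposed and exposed to 100 J/m². Scale is the main change, since every sample must supply 10 mg of protein, protected by phosphatase inhibitors. Immunoprecipitate with F7 anti-HA and protein A beads, allowing 100 µL of antibody per sample. Split the recovered material between a phospho-S345 blot and an HA blot, and show both in the thesis.

Award a plus for even a feeble phospho-S345 band if it is reproducible, follows UV and does not appear in S345A. Repeat the round if the HA blot shows poor recovery or a control fails. Where recovery is similar and full-length Chk1 responds strongly, caption an empty lane "no detectable S345 phosphorylation."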